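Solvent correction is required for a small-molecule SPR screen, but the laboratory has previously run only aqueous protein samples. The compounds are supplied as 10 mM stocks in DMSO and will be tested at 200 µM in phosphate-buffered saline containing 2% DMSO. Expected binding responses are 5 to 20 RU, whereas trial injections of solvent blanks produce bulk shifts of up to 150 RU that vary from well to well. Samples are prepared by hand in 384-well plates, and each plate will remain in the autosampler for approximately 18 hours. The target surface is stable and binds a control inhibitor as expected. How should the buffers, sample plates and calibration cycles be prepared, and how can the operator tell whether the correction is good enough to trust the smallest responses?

Fix the DMSO matching first, since a 0.1% mismatch gives roughly 100 RU. Using one batch of 1.02× PBS and fresh DMSO, prepare 2% running buffer, and mix 2 µL stock (DMSO for blanks) with 98 µL DMSO-free buffer. Use polypropylene plates, foil-seal immediately against evaporation, and centrifuge.

Run eight standards spanning 1.5 to 2.8% DMSO at the start, the end and every 50 cycles. Distribute blanks and control inhibitor throughout.

Trust the correction when samples fall within the calibration range, successive curves overlay, controls remain steady, and corrected blanks center on zero without tracking bulk shift. A 5 RU response needs a blank standard deviation of about 1 RU or less. Rehearse with an 18-hour blank plate, shorten runs if late wells drift, and confirm hits by concentration series.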